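A biochemist who sees random DNA abolish a protein's binding to a labelled probe would naturally assume that the protein ignores sequence. Yet it may be highly selective. Possibly a large excess of poor partners simply occupies most of the protein. More generally, a signal reflects what else was competing, as well as what was there to find.

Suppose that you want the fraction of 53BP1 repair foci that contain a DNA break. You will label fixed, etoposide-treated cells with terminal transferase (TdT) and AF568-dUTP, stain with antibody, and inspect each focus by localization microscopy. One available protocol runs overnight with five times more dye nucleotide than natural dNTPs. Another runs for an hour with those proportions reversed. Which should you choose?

Both protocols offer one protein a visible and an invisible partner, and the more the invisible one wins, the less you see.

| Binding assay | Break labelling |
|---|---|
| Limited protein | TdT at a DNA end |
| Labelled probe | AF568-dUTP |
| Random DNA | Natural dNTPs |
| Missing band | Focus with no dye |

The match is imperfect, because the random DNA is a poor partner, whereas natural dNTPs appear to be much the faster substrates. Merely equalizing concentrations may therefore not suffice. The one-hour protocol would make some foci look empty and the fraction too low.

Choose the overnight protocol. Short reactions rich in natural dNTPs miss individual breaks, probably by giving them entirely unlabelled tails. Use 50 µM AF568-dUTP with 10 µM total dNTPs for about 12 hours at 37 °C, protected from light and drying. Include a no-TdT coverslip, and stain for 53BP1 afterwards. Some ends may still escape, so don't treat an unlabelled focus as proof of repair.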